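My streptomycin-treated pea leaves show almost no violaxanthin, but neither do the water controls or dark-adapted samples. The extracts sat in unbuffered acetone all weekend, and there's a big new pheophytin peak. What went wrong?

Acid almost certainly degraded your extracts over the weekend. Leaf acids strip magnesium from chlorophyll, giving pheophytin, and rearrange violaxanthin to luteoxanthin and then auroxanthin. Dark-adapted leaves should be rich in violaxanthin, so its absence there points to storage rather than streptomycin.

To confirm, look for new peaks with blue-shifted spectra, with auroxanthin near 380, 400 and 425 nm. Neoxanthin should have dropped too. Then extract a fresh dark-adapted leaf and inject it immediately. If violaxanthin is back, storage was the problem. If it is still missing and pheophytin is high, try fresh acetone and check for acid in your glassware or mobile phase.

The rearrangement is irreversible and also affects antheraxanthin, so these extracts can't give reliable de-epoxidation states. Re-extract any spare frozen tissue, or repeat the treatment.

Next time, freeze the leaves in liquid nitrogen and store them at −80 °C. Grind them cold, in dim light, in acetone with a pinch of calcium carbonate, or use 80% acetone buffered with about 25 mM HEPES at pH 7.5. Spin, filter and inject the same day from amber vials, ideally in a 4 °C autosampler. Reinjecting the first sample at the end will show whether anything changed in the queue.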